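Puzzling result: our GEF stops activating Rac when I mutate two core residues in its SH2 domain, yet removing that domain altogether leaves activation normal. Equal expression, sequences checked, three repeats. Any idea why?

Most likely the mutated SH2 misfolds and interferes with the rest of the GEF, whereas a clean deletion leaves nothing to interfere. Equal expression doesn't establish proper folding. Alternatively, the SH2 is autoinhibitory and phosphotyrosine binding releases it, so the mutant stays locked off while the deletion needs no release. Either way, trust the deletion on necessity: the SH2 isn't required for Rac activation under these conditions, though it may matter at endogenous levels.

To distinguish the two explanations, mutate only the conserved FLVR arginine to lysine, which usually blocks binding while preserving the fold. Normal activity points to misfolding of your double mutant, while lost activity favours autoinhibition, provided this mutant folds. Meanwhile, compare soluble and pellet fractions and check localisation.

Also titrate expression down and test with and without stimulation, since a saturated Rac assay could hide a hyperactive deletion. If it remains ambiguous, compare purified proteins by thermal shift and nucleotide exchange, with and without a phosphopeptide ligand.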